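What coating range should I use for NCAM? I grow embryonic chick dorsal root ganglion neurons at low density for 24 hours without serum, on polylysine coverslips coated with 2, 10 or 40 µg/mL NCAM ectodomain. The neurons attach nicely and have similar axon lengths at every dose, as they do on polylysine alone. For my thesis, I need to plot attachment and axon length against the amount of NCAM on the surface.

Most people would raise the concentration or drop the polylysine. Neither removes the background, because glass itself supports growth, apparently through proteins the cells shed. An active NCAM could be hidden by it.

Make the background nonadhesive instead. Get hexagonal arrays of 5 nm gold dots spaced about 30 to 140 nm apart, verified by electron microscopy, and cover the intervening glass with polyethylene glycol (PEG) silane. Bind thiol-nitrilotriacetic acid to the gold and charge it with nickel. Add NCAM, His-tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Wash five times for 15 minutes and plate.

Your horizontal axis is now 1.155 × 10⁶/d² molecules/µm², for spacing d in nanometers and one protein per dot. Plot each readout separately, since attachment may change while length holds steady.

Experience varies between labs, so test this with bare glass, PEG-only and laminin controls. Trust the curve only if PEG alone stays essentially cell-free for all 24 hours, and staining, cells and axons end at the pattern's border.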